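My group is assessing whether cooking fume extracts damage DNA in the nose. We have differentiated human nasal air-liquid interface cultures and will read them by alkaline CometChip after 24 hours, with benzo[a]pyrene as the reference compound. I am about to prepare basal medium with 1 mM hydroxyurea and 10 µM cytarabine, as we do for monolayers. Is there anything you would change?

You could wrongly call the extracts harmless. Those inhibitor concentrations damage differentiated bronchial controls, masking responses, and nasal cultures may behave similarly. Center a downward titration on 0.25 mM hydroxyurea/2.5 µM cytarabine, which should still hold repair breaks open. Make three serial twofold dilutions of your planned mixture, and include undiluted and inhibitor-free conditions. Test each with vehicle and about 0.57 µg/cm² apical benzo[a]pyrene. Choose one that reveals damage without cytotoxicity or controls exceeding 20–30% tail DNA. These numbers rest on sparse bronchial evidence, so complete this check before testing extracts.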